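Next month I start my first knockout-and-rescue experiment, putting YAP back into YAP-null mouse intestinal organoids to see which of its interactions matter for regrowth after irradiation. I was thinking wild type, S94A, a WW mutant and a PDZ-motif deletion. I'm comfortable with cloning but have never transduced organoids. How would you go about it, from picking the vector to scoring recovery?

I'd use doxycycline-inducible lentivirus in polyclonal pools, since constitutive YAP can itself disturb organoid growth. Your panel is sensible, with empty vector and YAP-intact organoids added as controls.

1. Clone one isoform into an all-in-one Tet-on vector with puromycin resistance. Tag the N terminus, because a C-terminal tag blocks the PDZ motif. Mutate both WW domains if present, and note that human S94 is mouse S79.
2. Practise with GFP virus and run a puromycin kill curve. YAP-null organoids may recover poorly from dissociation, so if you have a floxed line, transduce first and delete afterwards.
3. Grow organoids for two to three days with Wnt3a or 3 µM CHIR99021, plus 10 mM nicotinamide, until cystic. Digest to small clusters with TrypLE.
4. Add concentrated virus, 8 µg/mL polybrene and 10 µM Y-27632. Spin at 600 g for an hour at 32 °C, incubate for four hours at 37 °C and embed.
5. After two to three days, select with about 1 to 2 µg/mL puromycin, keeping Y-27632 through early recovery. Freeze stocks, then return to standard ENR medium for at least a week, since extra Wnt could mask the phenotype.
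6. Titrate doxycycline to near-endogenous YAP for each construct. Check localization too, because PDZ-motif deletion can reduce nuclear entry and WW mutations can weaken LATS and angiomotin restraint.
7. Pilot 0, 2, 4, 6 and 8 Gy, choosing the dose that best separates null from intact organoids. Induce 24 hours before irradiation, and include unirradiated and uninduced wells.
8. Measure Ccn2, Ankrd1 and Clu at 24 hours. Score survival and budding blind at days four to six, then passage equal fractions and count new organoids, your strongest evidence of regeneration.

Normalize each line to its own unirradiated control, using three wells per condition and three independent experiments, ideally from separate transductions. Establish wild-type rescue before running the mutants. If it fails, adjust expression level and shorten the induction first.

A mutant that fails to rescue shows only that the region is needed. S94A disrupts TEAD binding but can also weaken association with serum response factor (SRF) in mammary cells, and whether that matters in intestine is uncertain. Before crediting TEAD, knock down the expressed TEADs together in the wild-type rescue and empty-vector lines. Confirm that Ccn1 and Ankrd1 fall, then see whether the rescue disappears.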